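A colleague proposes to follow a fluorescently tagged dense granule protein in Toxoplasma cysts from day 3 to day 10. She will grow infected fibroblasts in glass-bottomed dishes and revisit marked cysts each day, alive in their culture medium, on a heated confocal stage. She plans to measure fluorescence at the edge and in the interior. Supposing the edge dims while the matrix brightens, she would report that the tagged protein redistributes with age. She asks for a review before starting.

Images like these arise from light emitted by the tag wherever the fusion protein sits at that moment. No antibody has to get in, and no washing stands between the living cyst and the measurement.

That matters because an apparent departure from the edge can be an artifact in fixed material. When mature, paraformaldehyde-fixed cysts are stained with detergent in every buffer, peripheral GRA5 signal is lost, and older cysts suffer more than young ones. Such experiments call for a brief saponin pulse followed by detergent-free staining. Her cysts, however, remain alive in medium and never encounter detergent. Neither removal of protein by detergent nor a detergent effect on antibody binding could account for a change in her images. Her approach is in fact the one used to test whether a suspected movement is real.

She should carry it out in the ordinary way.

1. Mark cyst positions on day 3, and use transmitted light to define each boundary so that the outline does not depend on the signal being measured.
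2. Choose laser power and detector settings that avoid saturation, and hold them constant across the series.
3. Image through the middle of each cyst daily, keeping light exposure low. Include some cysts imaged only at the end as a routine check on bleaching and light damage.
4. Subtract background, then measure mean intensity in an edge band of fixed width and in the matrix between parasites, with the image dates concealed.
5. Plot both values and their ratio for each cyst, and repeat with independent cultures.

No permeabilization comparison needs to be added. I would approve the plan, and if the edge reproducibly dims as the matrix brightens, she should report redistribution of the tagged protein.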